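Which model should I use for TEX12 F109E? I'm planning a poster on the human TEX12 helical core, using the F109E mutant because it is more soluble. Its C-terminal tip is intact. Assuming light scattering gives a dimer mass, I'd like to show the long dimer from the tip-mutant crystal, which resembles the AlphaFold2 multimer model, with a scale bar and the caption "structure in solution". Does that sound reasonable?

Your poster would show a molecule up to twice too long. The F109E core, like the wild-type TEX12 core, is a compact dimer with the thickness of four helices. The tip mutant behind that crystal dimer is actually a tetramer in solution, and your own mass says nothing about shape.

Base the figure on small-angle X-ray scattering from F109E as it elutes from a Superdex 200 Increase 10/300 column, using a load above 5 mg/ml and a flow of 0.5 ml/min. The largest distance in the distance distribution, P(r), gives the length. Fit the straight portion of ln[qI] = constant − q²Rc²/2, where I is intensity at scattering vector magnitude q. A cross-sectional radius Rc of 10–14 Å points to four helices, against 8–9 Å for two.

To build a compact candidate, halve an antiparallel tetramer model, connect neighbouring helices with five-residue loops, and fit it to the complete curve.

*Follow-up: Will that definitely get me the right structure?*

It will give you the overall shape, provided one species dominates. It won't resolve the packing, so hairpins remain the best explanation without being proven. Show the measured dimensions and caption the picture "folded-back model fitted to solution scattering".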